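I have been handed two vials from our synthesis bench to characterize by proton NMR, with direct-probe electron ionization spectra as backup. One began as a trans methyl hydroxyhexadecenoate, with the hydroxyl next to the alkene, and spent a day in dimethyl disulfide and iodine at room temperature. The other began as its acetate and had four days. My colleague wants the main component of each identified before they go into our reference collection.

My instinct is to judge conversion by loss of olefinic protons. That would mislead me for the acetate, whose main products are two allylic mono(methylthio) isomers that still have a double bond. Saturated tris(methylthio) material should make up only about a quarter.

In CDCl3, I need to look for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, CH–S near 2.99, and SMe near 1.97. The acetate weighs 326, so I predict 314 for the thioethers and 408 for the tris compounds. Each thioether should give a fragment at 86 plus the mass of one group flanking the allylic unit. The probe will not separate them, and sulfur can occupy either end, so I will label the vial as a mixture if both ions appear.

The alcohol vial should hold mostly ordinary bis(methylthio) adduct, mass 378. I must keep it away from acetonitrile/HCl hydrolysis, which would destroy it and leave chiefly thioethers.

The expected ratios have a narrow basis, so I will integrate my own spectra before writing any composition on a label.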